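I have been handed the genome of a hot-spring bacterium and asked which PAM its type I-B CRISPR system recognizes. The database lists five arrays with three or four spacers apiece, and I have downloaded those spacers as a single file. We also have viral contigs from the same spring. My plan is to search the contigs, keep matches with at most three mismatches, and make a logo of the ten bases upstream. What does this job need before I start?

First I should compare the spacers with one another. With so few repeats, the finder may have assigned part of the repeat to every spacer. Six stray bases would add four or five mismatches, so my filter would reject real targets. At the 5′ end, they would also push my flank past the PAM. I will stack distinct spacers by each end, look for several consecutive, nearly invariant terminal columns, and return any such block to the repeat before searching. If both ends vary and the repeat is full length, I will change nothing.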